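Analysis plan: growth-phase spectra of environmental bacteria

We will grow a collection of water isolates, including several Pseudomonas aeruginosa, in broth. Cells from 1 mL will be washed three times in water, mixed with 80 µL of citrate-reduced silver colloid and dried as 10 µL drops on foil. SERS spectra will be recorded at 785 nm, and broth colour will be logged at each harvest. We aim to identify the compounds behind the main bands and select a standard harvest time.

Conventional assignment treats washed cells as pigment-free and fits only nucleobases, which can miss the largest contributor. Drying with colloid appears to release whatever cells held at harvest, including normally secreted pyocyanin. The pigment can dominate in late exponential phase yet be insignificant once the broth is blue-green, so colour will not guide assignment.

1. Start cultures at optical density 0.15 and harvest at roughly 3, 6 and 24 hours.
2. Adjust harvests to optical density 0.3 and confirm by plating. Density can alter the pattern, which normalisation cannot repair.
3. Dry for 90–180 minutes and average positions around the ring.
4. Compare whole spectra with standards on our colloid: pyocyanin (near 1350, 1560 and 1600 cm⁻¹), guanine (663), adenine (735) and uracil (799).
5. Measure blank colloid, sterile medium, filtered final wash and supernatant from undried cell–colloid mixtures. Bands unique to dried cells will support release.
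6. Run triplicates on three days and select a reproducible harvest.

The evidence is limited and the pigment's intracellular origin is inferred, so we will establish timing for each isolate.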